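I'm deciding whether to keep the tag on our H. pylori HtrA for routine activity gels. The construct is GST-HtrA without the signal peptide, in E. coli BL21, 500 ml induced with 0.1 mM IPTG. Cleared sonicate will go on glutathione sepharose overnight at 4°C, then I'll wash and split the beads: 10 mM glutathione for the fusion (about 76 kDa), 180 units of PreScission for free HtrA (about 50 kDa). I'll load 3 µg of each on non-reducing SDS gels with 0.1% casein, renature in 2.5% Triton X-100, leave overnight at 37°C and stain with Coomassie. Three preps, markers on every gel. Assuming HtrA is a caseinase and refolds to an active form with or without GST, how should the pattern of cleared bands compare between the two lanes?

A zymogram separates proteins before it assays them. SDS keeps the protease largely inactive during the run, Triton removes the SDS so it can refold, and the enzyme then digests the casein where it sits. Each activity therefore appears as a clear band on blue at its own position.

That helps with the question of whether something other than HtrA could clear the gel after just one affinity step. PreScission runs at about 46 kDa, close to free HtrA, but it needs its specific recognition sequence and isn't a general caseinase. It also carries GST, so most of it stays on the beads. Host proteases should be traces beside 3 µg of HtrA after washing, and BL21 lacks Lon and OmpT. Even E. coli DegP, which is similar in size to free HtrA, couldn't produce a band that moves by 26 kDa when you remove the tag. Neither source is a realistic explanation for the main bands.

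Both lanes should therefore show clearing, with the main monomer band at about 76 kDa for the fusion and about 50 kDa for free HtrA. Treat those sizes as approximate, since the samples are unreduced and casein can alter migration a little. HtrA forms oligomers and cuts itself, so you may also see slower bands near the top and smaller active forms, including some near 50 kDa in the fusion lane. Equal mass gives you only about two-thirds as many HtrA molecules in that lane, so its clearing may be somewhat weaker, although overnight digestion is only semiquantitative.

If that pattern holds across your three preps, keep the tag for routine activity gels and save yourself the cleavage step. Cleave when you want the band to run at HtrA's own size.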